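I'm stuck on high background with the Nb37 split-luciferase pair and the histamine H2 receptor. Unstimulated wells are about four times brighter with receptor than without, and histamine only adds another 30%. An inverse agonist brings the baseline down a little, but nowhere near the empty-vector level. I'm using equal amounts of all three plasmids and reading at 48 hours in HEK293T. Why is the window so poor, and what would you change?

My best bet is too much receptor. H2 is constitutively active, and at high expression it can engage most of the available Gs before you add histamine. Nb37 can compound this by stabilizing the open, nucleotide-free G protein. The small inverse agonist effect doesn't rule this out, since inverse agonism may be partial and accumulated complexes may clear slowly.

I'd first cut the receptor plasmid 3-, 10-, 30- and 100-fold, keep total DNA constant with empty vector, and read at 24 hours. In a six-well transfection with 1 µg total, try about 100, 30, 10 and 3 ng. The baseline should fall faster than the stimulated signal.

Excess sensor is the next suspect, because crowded fragments complement on their own. Cross the receptor series with your current sensor amounts and five- and tenfold less, reducing the large fragment first if you vary them separately. Choose by fold response, provided counts stay well above untransfected wells. Serum can also contribute histamine, so wash twice and rest the cells for an hour in HBSS with 20 mM HEPES, or use dialyzed serum overnight.

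You can separate these on one plate. Test each condition with vehicle, 100 µM histamine and 10 µM ranitidine or famotidine, and include wells given inverse agonist from transfection onward. If prolonged treatment lowers the baseline much further, that supports constitutive activity, although it can also raise receptor levels. A drop with washing alone points to the medium. Include an unrelated, non-Gs receptor too: if it also raises the baseline, suspect sensor expression or crowding. Let the substrate signal settle, read kinetically for 15 minutes after addition, and normalize each well to its own baseline and then to vehicle, so you don't miss an early peak.

If the window stays poor, run the beta2 receptor with isoproterenol to check the sensor. If that works, try mini-Gs recruitment for H2, or a cAMP biosensor with very little receptor DNA.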